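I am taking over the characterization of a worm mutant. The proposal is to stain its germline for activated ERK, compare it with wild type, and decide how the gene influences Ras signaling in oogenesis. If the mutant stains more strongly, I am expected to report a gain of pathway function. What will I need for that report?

I'll need crosses. An rskn-1 mutant gains loop staining, yet suppresses Ras-driven small oocytes at 25 °C and enlarges weak mpk-1 oocytes at 20 °C, which would make sense if RSKN-1 both curbed ERK phosphorylation and assisted its effects. Even for lip-1, a proposed ERK phosphatase, the direction is contested.

So I'll read staining region by region, combine my mutation with let-60(ga89ts) and with mpk-1(ga111ts), and measure oocytes against single mutants at both temperatures. Should the answers differ, I'll report the oocyte effect that the crosses show.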